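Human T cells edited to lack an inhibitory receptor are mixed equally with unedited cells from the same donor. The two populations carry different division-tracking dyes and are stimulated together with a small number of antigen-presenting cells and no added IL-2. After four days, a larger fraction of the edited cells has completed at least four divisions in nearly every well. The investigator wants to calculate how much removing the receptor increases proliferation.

When cells share a limited supply of stimulation, each population's division depends on its neighbors as well as its own genotype. Edited cells that capture more contacts or cytokine can leave less for the unedited cells.

Let M be the highly divided fraction of the edited cells and Rm that of their partners. Now imagine replacing the edited cells with control-edited cells. Call the fraction in those controls W and in their partners Rw.

Define a = M − W, the change in the edited cells, and b = Rm − Rw, the change in their neighbors. Substitution gives:

M − Rm = (W − Rw) + a − b.

Subtracting the control gap removes the background difference from dyes and handling, leaving:

(M − Rm) − (W − Rw) = a − b.

Even this corrected gap is identical whether the edited cells gain ten points or their neighbors lose ten. It measures relative fitness. Separating a from b takes the following steps.

1. Run both mixtures in parallel, with about equal replication and the same unedited preparation, dye assignment, ratio, density and stimulus.
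2. Measure the highly divided fraction within each population and plot all four. Shares of the well cannot show which side moved.
3. Estimate a, b and a − b with confidence intervals, treating independently prepared cultures as replicates and donor experiments as blocks.
4. Check that W and Rw are similar and that any shift in b recurs. Call the neighbors stable only if the interval for b excludes a meaningful share of the gap.
5. Raise the edited fraction to see whether the shift grows, and compare unmixed cultures to see whether the phenotype needs competitors.

Report a as the edited cells' change under competition. The evidence behind this precaution comes from one receptor in mouse B cells, so the size and sign of b must be measured in these cultures.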